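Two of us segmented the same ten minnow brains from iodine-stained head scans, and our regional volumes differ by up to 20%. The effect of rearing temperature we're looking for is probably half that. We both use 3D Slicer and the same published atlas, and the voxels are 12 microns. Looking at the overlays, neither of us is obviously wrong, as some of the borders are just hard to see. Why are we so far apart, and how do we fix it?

You're most likely following different unwritten rules where contrast fades. Small differences add up: on a sphere 0.5 mm across, moving the border one voxel changes volume by about 15%.

Check the overlays again. A uniform rim suggests different display windows or thresholds, so standardise those. Disagreement at particular borders or end slices calls for written landmark rules with screenshots. Merge regions whose boundary neither of you can see. If streaks from the eyes cross those borders, iodine-loaded lenses may be hardening the beam, so remove the lenses before staining any further heads, leaving the eye cups in place.

Then independently redo five brains, aiming for agreement within about 5%. For the study, have one person segment everything, blind to temperature and in random order, repeating a few to check drift. A consistent personal bias largely cancels between groups. If you must share the work, split it by region, never by treatment.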